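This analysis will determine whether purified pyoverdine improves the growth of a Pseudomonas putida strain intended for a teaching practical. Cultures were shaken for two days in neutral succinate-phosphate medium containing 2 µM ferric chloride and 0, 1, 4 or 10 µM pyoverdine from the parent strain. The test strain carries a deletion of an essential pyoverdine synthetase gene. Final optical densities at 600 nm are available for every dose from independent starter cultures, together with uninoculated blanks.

The choice of iron salt can mislead when the outcome is a strain's own pyoverdine synthesis. Ferric chloride leaves untreated producers strongly induced, so added pigment can seem inhibitory, and an induction test then calls for fresh ferrous sulfate added after the pyoverdine. This strain cannot synthesize pyoverdine, however, and the outcome is growth. No background production exists to reverse the comparison, and improved access to iron is the very effect of interest. The ferric chloride cultures will be analyzed as collected.

We will subtract the matching blank from each reading and correct for any dilution. Optical density will be modeled with dose as a categorical factor and starter culture as a block. Each dose will be compared with zero using Dunnett's procedure, and differences will be reported with simultaneous 95% confidence intervals. If residual spread increases with the mean, we will analyze log values and report ratios.

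Higher density in supplemented cultures will be read as growth promotion in this medium. No additional iron treatment is required.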